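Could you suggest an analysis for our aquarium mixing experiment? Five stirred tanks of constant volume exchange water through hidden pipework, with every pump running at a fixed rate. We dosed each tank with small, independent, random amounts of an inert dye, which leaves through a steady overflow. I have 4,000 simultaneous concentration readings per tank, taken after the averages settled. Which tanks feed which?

Use partial directed coherence (PDC). It can invent links throughout a network when some couplings are nonlinear, even after surrogate testing. But your inert dye travels at fixed flow rates, so transfer is proportional to concentration and no nonlinear cross-check is needed.

Fit a multivariate autoregressive model, choosing its order by the Bayesian information criterion. Compute PDC for each ordered pair, and keep links that test significant against at least 100 phase-randomised surrogates. Reported performance varies between labs, so check recovery on simulated tanks with known plumbing.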